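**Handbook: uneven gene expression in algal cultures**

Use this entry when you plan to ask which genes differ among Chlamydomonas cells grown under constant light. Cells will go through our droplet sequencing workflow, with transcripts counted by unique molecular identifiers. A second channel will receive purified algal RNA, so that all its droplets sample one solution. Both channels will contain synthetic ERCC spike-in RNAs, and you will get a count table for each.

Each droplet captures a random fraction of the molecules available, and some droplets capture far more than others. In some droplet controls made from an RNA solution, unequal totals explain most of the apparent extra noise. Allow for them, and the sample's own genes are nearly Poisson, with variance equal to the mean, while ERCCs remain noisier, sometimes greatly so. Findings differ between labs, so establish what happens with our algal RNA.

1. Sum the algal counts in each of the n control droplets to get N_i. This matters most, because otherwise differences in capture pass for differences in expression.
2. For each gene or ERCC with counts k_i, compute M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). The weighting puts V/M near 1 for pure sampling noise.
3. Plot V/M against mean count, μ. Compare ERCCs with genes of similar μ, since extra noise shows more at high counts.
4. If both lie near 1, adopt V = M as the technical baseline and keep the ERCCs. If only ERCCs lie higher, adopt the same baseline without them, because a curve through them would hide real variation. Expect this baseline to run slightly low for some genes above roughly 0.1% of all counts.
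5. If the algal genes clearly exceed 1, fit V/M = 1 + φμ to them alone. The coefficient φ then captures their own extra noise.
6. Compute V/M in the real cells and rank the genes. Purified RNA misses any noise from breaking cells open, and how well the Poisson baseline picks out biological variation is unsettled, so see which candidates survive a higher bar. Try 1 + 0.01μ first, or your fitted curve if it is higher, and take forward the genes that clearly exceed it.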